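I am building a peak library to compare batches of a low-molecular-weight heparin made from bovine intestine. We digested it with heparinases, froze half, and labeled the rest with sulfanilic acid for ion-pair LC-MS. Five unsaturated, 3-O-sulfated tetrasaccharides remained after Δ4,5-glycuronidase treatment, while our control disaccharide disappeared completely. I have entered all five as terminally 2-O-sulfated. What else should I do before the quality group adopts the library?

The bovine intestinal origin stands out, because that heparin is low in 6-O-sulfate, which glycuronidase prefers on the neighboring glucosamine. This is probably one reason why 3-O-sulfated tetrasaccharides frequently resist despite having a free 2-OH. Your control shows only that the enzyme was active, so reopen all five entries.

1. Take 100 µL of labeled digest, diluted three- to fivefold with 5 mM sodium phosphate at pH 7.0. Add only Δ4,5 2-O-sulfatase, 20 milliunits, and leave it for 24 hours at room temperature. Include untreated and known 2-O-sulfated controls.
2. Score a peak as sulfated if it falls while a species 79.96 Da lighter rises at a different retention time. Correct for ion-pairing adducts, and inspect existing peaks for growth. Unaffected peaks are probably unsulfated there.
3. Record diode-array spectra from the frozen half, beside references of both types. A terminal 2-O-sulfate places the maximum near 232 nm about 2 nm lower.

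Release only assignments on which both tests agree, and flag the others as tentative. Confirm important new structures with standards or NMR.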